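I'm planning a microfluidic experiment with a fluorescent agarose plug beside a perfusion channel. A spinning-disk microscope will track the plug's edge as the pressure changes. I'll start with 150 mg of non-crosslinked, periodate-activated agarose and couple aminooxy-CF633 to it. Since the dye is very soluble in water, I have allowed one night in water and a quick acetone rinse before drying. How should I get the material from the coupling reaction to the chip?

Test whether the dye moves in a recast gel before you load any chips. Even CF633 can resist your proposed wash, and mobile dye could blur the edge you track. A faint wash cannot exclude slow release.

I would purify the batch first. Rinse it with about 100 mL water, 150 mL acetone and 5 mL DMSO. Give it 90 minutes to dissolve in 20 mL DMSO, then precipitate with acetone. Rinse with about 100 mL acetone and leave it overnight in another 200 mL. Finish with rinses of 50 mL water and 100 mL acetone, followed by two days of air-drying in darkness.

For the test, use fluorescence recovery after photobleaching, borrowing a point-scanning confocal if necessary. Put perfusion medium over a 1.5% gel and bleach three 10 µm spots about 100 µm above the glass. Watch each for 500 seconds and one for up to two hours. A gel spiked with free dye must recover under identical settings.

If your spots refill, try another purification cycle. If they bleach well and remain dark, load the chips.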